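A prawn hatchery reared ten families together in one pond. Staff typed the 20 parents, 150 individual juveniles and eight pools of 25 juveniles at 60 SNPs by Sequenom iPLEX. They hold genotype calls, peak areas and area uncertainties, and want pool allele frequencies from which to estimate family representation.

These data arise when software measures the mass spectrum at each allele's expected position. Even an absent allele often receives some area, probably from baseline noise.

**1. How should a juvenile with areas A = 12 and B = 2, each with uncertainty 2, be scored?**

Subtract the uncertainties first, giving x = 10 and y = 0. Require x + y of at least about 3, zero any negatives, and calculate p = atan2(y, x)/(π/2). The result is 0, whereas raw areas give about 0.11. A balanced heterozygote stays at 0.5. Treat pools identically.

**2. With genotype means of 0.02, 0.44 and 0.80, what frequency does a pool at 0.71 have?**

Interpolate with those means representing 0, 0.5 and 1, clamping outside them. This gives 0.5 + 0.5 × (0.71 − 0.44)/(0.80 − 0.44) = 0.875. A heterozygote-only correction would underestimate it by assuming BB reads 1.

**3. What needs checking?**

Subtraction has limited supporting evidence, so confirm that homozygote clusters tighten. Compare pools with individually genotyped members, especially for lost rare alleles.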